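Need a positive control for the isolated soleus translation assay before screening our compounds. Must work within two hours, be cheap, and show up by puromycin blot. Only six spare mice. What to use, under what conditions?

Use insulin at 100 nM. It is cheap, acts within minutes, and reliably stimulates synthesis in isolated soleus. Expect a modest increase, roughly 20 to 50%, so pair the muscles: one soleus from each mouse gets insulin and the other gets vehicle.

1. Fast the mice for about four hours to lower the baseline. Dissect tendon to tendon and hold the muscles at resting length.

2. Preincubate for 30 minutes at 30°C in Krebs-Henseleit buffer with 5 mM glucose, plasma-level amino acids and 0.1% BSA, under 95% O2/5% CO2. The BSA limits insulin loss to surfaces.

3. Transfer to insulin or vehicle for 60 minutes, adding 1 µM puromycin for the final 30. Match the solvent concentration planned for your screen.

4. Rinse cold, blot dry and snap-freeze. Run pairs side by side and normalize unsaturated whole-lane signal to total protein.

Run two mice first so you can adjust before using the other four. Probe the same lysates for phospho-Akt (Ser473): no rise points to the insulin or tissue, while a rise without more puromycin signal points to labeling or detection.

IGF-1 is better for insulin-resistant mice but costs more, and leucine is cheaper but less dependable. If you are screening for inhibitors, use 100 µM cycloheximide instead, which should nearly abolish labeling.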